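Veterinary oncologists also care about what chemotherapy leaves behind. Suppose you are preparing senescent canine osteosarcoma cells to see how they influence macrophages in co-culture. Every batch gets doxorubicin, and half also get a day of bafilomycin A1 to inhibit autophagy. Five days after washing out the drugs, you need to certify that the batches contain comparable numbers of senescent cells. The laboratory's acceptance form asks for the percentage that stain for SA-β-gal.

That form could make you throw away good batches. The blue color depends on lysosomal activity, and washing out bafilomycin does not reliably bring it back. Staining can be almost absent a week later in cells that remain large and rich in p21. So your acceptance rule must not require it at all.

Certify each batch on a parallel well. Label with EdU for 24 hours, stain for p21, and count the unlabeled cells that exceed the untreated 95th percentile for both area and p21.

Support that with DNA content, using ethanol fixation, propidium iodide and RNase. Let untreated dog cells define 2C, keep the giant single cells, and divide the cells above 4C by all intact single cells. Convert this to a number per dish too, as the percentage shifts with diploid regrowth. Where few cells become polyploid, lean on the images.

We are extrapolating here, largely from one human colon cancer line. Test the imaging score against the stain in your doxorubicin-only batches, where the two should roughly agree.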